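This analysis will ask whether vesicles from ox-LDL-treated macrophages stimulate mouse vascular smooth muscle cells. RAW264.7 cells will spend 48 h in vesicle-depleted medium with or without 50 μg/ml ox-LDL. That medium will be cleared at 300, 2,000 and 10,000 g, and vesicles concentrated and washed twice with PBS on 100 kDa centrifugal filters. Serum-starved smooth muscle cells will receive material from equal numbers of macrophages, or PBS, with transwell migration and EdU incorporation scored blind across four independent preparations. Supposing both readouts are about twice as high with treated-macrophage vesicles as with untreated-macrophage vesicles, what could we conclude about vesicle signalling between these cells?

Let's follow the ox-LDL through the preparation. We add it at 50 µg/ml, and the macrophages take up some, but we have no reason to think they clear it all. LDL particles are roughly 20 to 25 nm across, with a mass of a few million daltons. Apart from large aggregates, they stay in the supernatant at 10,000 g, and a 100 kDa filter retains them along with the vesicles. Washing twice on that filter removes small solutes and keeps the lipoprotein. Only the treated preparation contains it.

Would there be enough to matter? As a rough estimate, if just a fifth survives uptake and handling, 10 ml of medium gives us 100 µg of ox-LDL protein, probably more than the vesicle protein itself. Depending on the final dilution, our smooth muscle cells could easily see several to tens of micrograms per millilitre. Ox-LDL can stimulate both migration and DNA synthesis in that range, and a doubling in serum-starved cells is quite plausible. Neither PBS nor untreated-macrophage vesicles controls for this.

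We should also ask whether treated macrophages simply release more vesicles. Dosing by macrophage number allows that, but it would still be vesicle signalling, so it only limits claims about altered cargo.

We could therefore conclude that the concentrated material from treated cultures is more stimulatory, but we could not attribute that to vesicles. Carried-over ox-LDL could explain the whole effect. We should incubate ox-LDL medium without cells for 48 hours, process it identically, and test it alone and added to untreated-macrophage vesicles. Better still, we can wash the loaded macrophages, collect in ox-LDL-free medium, and purify by density gradient or tetraspanin capture, checking for apoB. If activity follows the apoB-poor vesicle fraction and disappears when we deplete the vesicles, we have evidence for vesicle signalling.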